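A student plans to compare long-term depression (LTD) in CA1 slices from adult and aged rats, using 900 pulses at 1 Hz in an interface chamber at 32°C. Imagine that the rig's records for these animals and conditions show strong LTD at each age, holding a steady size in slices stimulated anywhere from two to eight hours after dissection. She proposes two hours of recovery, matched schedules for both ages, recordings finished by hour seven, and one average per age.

**1. When would one average per age be misleading?**

It misleads when LTD changes with time since cutting. In submerged rat CA1 slices at 25–28°C, LTD is missing at first, is much weaker in aged than adult tissue at 3–5 hours, and is similar in both by 5–7 hours. Pooling those recordings hides the early deficit, so the windows must be reported separately.

**2. Which detail settles the matter for this student?**

Her rig's records show robust, steady LTD in both ages from two to eight hours, under her own conditions. That covers every recording she intends to make. With both curves flat, early and late slices estimate the same age difference, and a longer wait would gain her nothing.

**3. How should she run and analyse the experiment?**

She should keep her two-hour recovery and matched schedules, noting dissection and train times as she goes. She should then calculate each slice's percentage depression from baseline, average the slices within each rat, and compare the two ages using the pooled recording day.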